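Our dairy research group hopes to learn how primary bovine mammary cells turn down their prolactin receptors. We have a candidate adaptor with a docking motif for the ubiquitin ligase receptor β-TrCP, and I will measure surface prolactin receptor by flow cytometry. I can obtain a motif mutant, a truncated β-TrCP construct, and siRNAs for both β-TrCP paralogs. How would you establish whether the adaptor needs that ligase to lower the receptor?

Most people would run the mutant and truncated construct, then count two blocks as two proofs. Both target one motif, however, so that earns you only a claim about the motif.

Test the cells' own ligase by silencing the paralogs individually and together, with depletion confirmed. Give every treatment normal adaptor, mutant and empty vector, and express staining relative to its own empty vector. Should normal adaptor become as weak as the mutant, verify this by rescue with siRNA-resistant β-TrCP.

Should it stay stronger, report how much persists without calling it independent. HIV-1 Vpu still opposes the antiviral protein tetherin after double siRNA treatment in 293T cells, yet double knockout in 293FT cells removes essentially its whole advantage over its motif mutant. The Vpu evidence is mixed between labs and may not carry over to primary cow cells, but similar behaviour would hide a real requirement from you.

In that event, first attempt to knock out both genes and add β-TrCP back, repeating the three-way comparison. Declare the ligase necessary if the adaptor's advantage is lost and then regained.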